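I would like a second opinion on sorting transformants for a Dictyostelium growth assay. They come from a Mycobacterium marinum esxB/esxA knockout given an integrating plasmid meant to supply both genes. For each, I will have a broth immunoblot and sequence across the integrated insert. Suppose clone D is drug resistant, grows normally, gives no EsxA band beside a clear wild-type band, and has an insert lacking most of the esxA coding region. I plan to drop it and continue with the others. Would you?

Yes, drop clone D. A blank EsxA lane is a poor reason to reject a clone when its genes are intact, because a correct integrated complement can restore growth in Dictyostelium without detectable EsxA in broth. Such a clone deserves an infection before anyone discards it.

Clone D, however, is missing most of esxA, and its parent has no copy to fall back on. It cannot make intact EsxA in a flask or in an amoeba. Drug resistance shows only that it survives selection. Neither a longer exposure nor an infection could qualify it as a complement for both genes.

Record the sequence result as the reason for rejection. For the remaining transformants, confirm the knockout background, a complete and correct insert, and normal broth growth. Keep those that pass, whatever their band strength, and compare their growth in amoebae with wild type and the knockout at similar starting loads. Clone D can go into the culture waste with no further testing.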